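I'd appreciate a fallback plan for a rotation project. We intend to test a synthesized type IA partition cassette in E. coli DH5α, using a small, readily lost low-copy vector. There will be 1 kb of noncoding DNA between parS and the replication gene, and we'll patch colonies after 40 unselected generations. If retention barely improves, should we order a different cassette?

Think first about how far the insert's influence extends. A gap protects a gene only if whatever represses it can't travel that distance, and proteins that slide along DNA can cover several kilobases. ParB could cross your 1 kb and depress replication, obscuring its own contribution to stability. You might pay for a replacement only to see it fail in the same way.

I would keep the cassette and give it physical boundaries. Set one symmetric, high-affinity lac operator before its promoter and another beyond parS, so that the whole cassette is inside and the vector's genes are outside. Then clone lacIq into the backbone, as the operators need more LacI than you can count on from the host. Avoid IPTG, which releases it. The bound repressor probably blocks spreading, though success with your cassette isn't assured. Repeat the assay with and without lacIq, each against its own empty vector, before ordering anything else.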